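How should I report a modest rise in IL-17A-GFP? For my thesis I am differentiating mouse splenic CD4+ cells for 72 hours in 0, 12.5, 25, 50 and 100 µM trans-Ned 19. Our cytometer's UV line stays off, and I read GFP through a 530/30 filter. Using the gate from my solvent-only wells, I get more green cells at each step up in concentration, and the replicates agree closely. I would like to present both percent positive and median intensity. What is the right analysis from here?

You need a separate gate for each concentration before either number can be trusted. Trans-Ned 19 itself fluoresces, and it can show up in the GFP detector despite the UV line being off. More drug then carries more negative cells past your solvent gate. Replicates will agree because they all share the bias. This has been described by just one laboratory, so find out how large it is on your machine.

1. Keep the UV laser and its channels unused, and inspect all your other detectors for compound signal.
2. Culture GFP-negative CD4+ cells at 0, 12.5, 25, 50 and 100 µM alongside the reporters. Use the same activation, 72-hour exposure, washes and voltages.
3. Draw five cutoffs, each at the 99.5th percentile of one negative sample.
4. Apply each cutoff only to reporters given that dose. This is the step that removes the false increase.
5. For intensity, subtract the median of the same-dose negatives from your reporter median on a linear scale, since the drug brightens positive cells too.
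6. Cross-check by putting the solvent gate on each treated negative sample. The fraction inside is f. If f climbs as much as your reporter fraction, background could account for the trend. Calculate (observed − f)/(1 − f), where observed is the reporter fraction in the solvent gate. Assuming true positives exceed that gate, the answer should be close to the result of step 4.
7. Test whatever increase survives with an IL-17A ELISA and a different antagonist, such as BZ194 at roughly tenfold higher concentrations. You may have both real induction and background.
8. Measure proliferation as well. Expect partial inhibition of division at 50 µM and a block at 100 µM, so interpret those doses separately.

If you have no treated negative cells from these runs, call the rise unresolved and repeat the experiment with them.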